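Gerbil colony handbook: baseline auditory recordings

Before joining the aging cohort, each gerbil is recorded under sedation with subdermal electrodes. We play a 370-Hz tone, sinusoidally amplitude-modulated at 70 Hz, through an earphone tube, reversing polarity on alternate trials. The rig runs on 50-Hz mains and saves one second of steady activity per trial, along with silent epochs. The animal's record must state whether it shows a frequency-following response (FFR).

1. Write down 300, 370 and 440 Hz before opening the data. The sound contains the carrier and two sidebands, at the carrier plus and minus the modulation rate. Phase locking to any of them is an FFR. A healthy listener can have a detectable response only at a sideband, so testing 370 Hz alone risks mislabeling an animal.

2. Strike out 300 Hz, because a mains harmonic could imitate a response there. This leaves two targets. Treat 70 Hz separately, since it reflects envelope following.

3. Average the waveforms for each polarity and subtract one average from the other. Adding them would cancel both targets.

4. Fourier transform the full second without padding. This window holds whole cycles of both targets, keeping each in its own bin.

5. Divide each target's power by the mean power of 20 nearby bins, skipping mains harmonics and other response frequencies, which would inflate the noise estimate. For locally flat noise alone, this ratio follows F(2, 40).

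6. Score the FFR as present if either ratio exceeds 4.05. This cutoff corresponds to 0.05/2, allowing for two chances to pass. Use it for every animal.

7. Run the whole rule on equally many silent epochs to estimate false positives. Also record with the tube clamped, since equipment leakage contains sidebands too.

8. Enter the frequencies that passed. If neither did, review the noise and trial count, then enter "not detected." That result does not establish hearing loss.

Expect the extra target to change only a few classifications. The evidence is sparse and comes from people, so repeat sideband-only recordings to see whether the pattern holds in our gerbils.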